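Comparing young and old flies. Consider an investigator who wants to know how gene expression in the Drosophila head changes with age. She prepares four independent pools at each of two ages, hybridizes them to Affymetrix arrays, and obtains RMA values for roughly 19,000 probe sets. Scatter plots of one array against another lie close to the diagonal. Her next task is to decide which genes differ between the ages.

A tidy diagonal can conceal unfinished normalization. Summarized arrays may still read slightly high at some intensities and low at others, particularly when more genes change in one direction. Such skew inflates variance when it varies among replicates. When it separates the groups, a test mistakes it for biology, and it may account for the majority of modest discoveries.

To expose it, plot M, the old-minus-young difference in mean log2 expression, against A, the average of those means, and overlay a lowess curve. Examine individual arrays against the reference defined next as well. Most points should straddle M = 0. If they do, correction offers little. If they slope or bow, use global rank-invariant set normalization.

First set aside the controls, leaving N rows of log2 values. Each row's reference r is its mean after the top and bottom quarters are trimmed.

Next, find genes that hold their position. Rank the rows within every array, calculate the variance of each row's ranks across all arrays, and reject the (N − 5000)/4 most variable. Perform this four times in all, ranking the remainder anew each time, because strongly regulated genes disturb the ranks of others. One shared set of 5,000 results. Its exact size is not critical, but a few hundred genes give erratic curves.

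Finally, for each array's values x, form M = x − r and A = (x + r)/2. Fit the lowess curve f(A), span 0.25, to the invariant genes alone, as a fit to all genes could absorb real unbalanced change. Interpolate it for every probe set and test x − f(A).

Curves should track the invariant points, and uneven coverage may require a span nearer 0.5, with attention to the extremes. Successful correction straightens the plots and lowers average replicate variance. Compare lists before and after it before declaring that aging has widespread effects.

The method assumes plentiful unchanged genes at all intensities, and addresses neither uniform shifts nor gene-specific batch effects. Its support rests on simulations and on real data where the truth was unknown, so check important lost hits with an independent assay.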